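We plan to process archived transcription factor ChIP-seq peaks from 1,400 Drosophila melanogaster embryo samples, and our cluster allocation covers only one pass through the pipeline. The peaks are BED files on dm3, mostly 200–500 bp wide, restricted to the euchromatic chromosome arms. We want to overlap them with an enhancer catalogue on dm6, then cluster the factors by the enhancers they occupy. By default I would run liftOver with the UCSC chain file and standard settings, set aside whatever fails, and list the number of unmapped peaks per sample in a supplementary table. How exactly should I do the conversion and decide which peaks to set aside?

The conversion runs from dm3 to dm6, assemblies whose euchromatic arms are very nearly the same sequence. Most of the improvement between them concerned heterochromatin and unplaced scaffolds, so a typical peak on an arm simply moves by an offset. An interval of 200–500 bp will rarely cross a break in the alignment, and the default requirement that 95% of its bases map should be easily met.

The most damaging outcome would be a selective loss of peaks that made some factors look artificially alike or distinct. Factors that bind repeats or pericentric sequence are the obvious candidates, but the restriction to euchromatic arms has already removed most of that exposure. The remaining failures depend on genomic position, so a troublesome locus drops out for every factor that binds it. A small number of missing loci has little leverage on a clustering built from enhancers across the genome, and any sample with unusual losses will show up in the planned table.

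A peak could also map successfully but to the wrong place or with a distorted width. That requires a duplication, rearrangement or insertion that differs between the assemblies, which is again rare in these regions. Such cases would affect isolated overlaps, with no plausible route to reorganising the clusters. Lowering the match threshold or allowing multiple mappings would recover few peaks while admitting the most ambiguous ones. Realigning the reads would spend the single allocation on coordinates that the chain file already provides.

The default plan is therefore sound, and the risk that conversion distorts the result is very small. Run liftOver on each file with dm3ToDm6.over.chain.gz and the standard settings, set aside exactly those peaks written to the unmapped file, and report their number per sample as intended.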